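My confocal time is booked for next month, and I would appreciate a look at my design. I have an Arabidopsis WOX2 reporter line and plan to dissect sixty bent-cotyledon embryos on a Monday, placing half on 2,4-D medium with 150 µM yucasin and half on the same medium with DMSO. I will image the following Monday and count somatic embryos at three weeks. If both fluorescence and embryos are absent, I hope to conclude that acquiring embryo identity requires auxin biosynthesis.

Dissect on Monday, but start yucasin on Tuesday. Embryos placed on it fresh from the seed can all die, and dead tissue would give you exactly the missing fluorescence and missing embryos you are looking for, even beside perfect controls.

Keep all sixty on inhibitor-free induction medium for that first day. Then lift half onto yucasin and half onto matched 0.1% DMSO. Photograph them regularly to document growth or bleaching. Evidence for the early lethality is limited to one laboratory, and your photographs will show whether the delay protects your material. If survival is doubtful, neither negative readout can be interpreted.

Also extend your booking to cover days 5–9 after dissection. Expect faint cotyledon signal around days 6–7, which strengthens in controls but fades in precultured explants at your dose. A single session could miss that sequence.

Signal that comes and goes in living tissue would suggest that biosynthesis maintains embryo identity. Leave its role in acquisition open, because Monday's auxin production or incomplete inhibition could be enough to get the process started.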